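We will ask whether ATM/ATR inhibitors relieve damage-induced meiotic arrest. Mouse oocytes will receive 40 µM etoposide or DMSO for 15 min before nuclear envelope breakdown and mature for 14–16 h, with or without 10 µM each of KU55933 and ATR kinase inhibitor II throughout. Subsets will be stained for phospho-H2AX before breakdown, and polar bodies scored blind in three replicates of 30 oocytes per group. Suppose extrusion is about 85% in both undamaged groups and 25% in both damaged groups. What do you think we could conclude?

Let's start with what a polar body tells us: the oocyte has passed through anaphase I and divided. Etoposide takes extrusion from 85% to 25%, leaving 60 percentage points available for rescue. If arrest depended on ATM or ATR, the inhibitors should push that figure back up. If it didn't, we would see 25% in both damaged groups, as we do.

Could something hide a rescue? The inhibitors might release the arrest while blocking division themselves, but undamaged oocytes reach 85% with them present, so general toxicity is a poor explanation. Nor does the damage prevent division outright, since a quarter of the oocytes still manage it.

We should also ask whether enough kinase activity survives to hold the arrest. For that to explain these numbers, the remainder would have to sustain the entire response, without even a partial rescue. We are using 10 µM of each, a standard effective cellular dose for KU55933 and a generous one for the ATR inhibitor, present during damage and throughout maturation. Our phospho-H2AX staining also tests whether they act in these cells: we expect etoposide to raise the signal and the inhibitors to suppress it. That only samples the period before breakdown, but with continuous exposure we have no particular reason to expect full signalling to return. Escape is possible, but it is the less likely reading, especially as broken chromosomes can hold oocytes in meiosis I through the spindle assembly checkpoint.

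We can conclude that combined ATM/ATR inhibition does not appreciably relieve etoposide-induced arrest under these conditions. With the expected suppression of phospho-H2AX, this supports an arrest that is largely independent of ATM and ATR activity. The spindle assembly checkpoint is the likeliest mechanism, although these data do not themselves identify it.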